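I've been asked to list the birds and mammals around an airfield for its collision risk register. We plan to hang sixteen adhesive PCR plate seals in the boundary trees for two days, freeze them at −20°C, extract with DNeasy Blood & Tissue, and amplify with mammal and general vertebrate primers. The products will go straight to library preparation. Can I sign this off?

The collector has been picked for how well it grips, yet it also has to go through the chemistry afterwards. Any such surface may hold on to its catch, or release something of its own into the assay, so catching more needn't mean reading more.

Here that surface is the adhesive, and plate seals do give multiple off-target PCR bands, although the reason isn't established. We could pay to sequence those products with no idea how much of a species list they would yield. Nor can I count on a rescue at the bench, since the bands persist across kits and primer pairs, and despite changed lysis times or inhibitor removal.

So I won't sign yet. I'll replace the seals with dry sterile cotton gauze, 7.5 cm square, on decontaminated steel rings. Paraffin gauze is a poor fallback: on limited evidence, cotton squares with DNeasy give about twice the taxa, though their larger area may contribute. The kit stays, because most of that advantage depends on it. I'll lyse each square whole for an hour without bead beating, elute twice with 50 µL, and look for clean bands of the expected size before ordering libraries.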